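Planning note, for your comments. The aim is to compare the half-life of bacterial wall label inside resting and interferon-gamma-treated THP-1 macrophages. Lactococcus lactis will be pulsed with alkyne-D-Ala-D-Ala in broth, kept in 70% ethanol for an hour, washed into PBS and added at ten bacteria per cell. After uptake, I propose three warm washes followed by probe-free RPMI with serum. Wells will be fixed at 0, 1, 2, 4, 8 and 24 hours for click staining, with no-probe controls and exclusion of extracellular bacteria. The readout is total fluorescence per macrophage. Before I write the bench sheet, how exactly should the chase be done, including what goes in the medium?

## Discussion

My first concern is whether the bacteria can keep incorporating probe during the chase. Live lactococci could carry over a precursor pool, remodel their walls and grow in the medium, which might call for unlabeled competitor or antibiotics. Here, though, an hour in 70% ethanol should kill them and permeabilize their membranes, letting soluble probe wash away. Incorporating the dipeptide requires ATP-dependent precursor synthesis, and macrophages make no peptidoglycan, so released label has no plausible route back into wall. Excess D-Ala-D-Ala would have nothing useful to compete with.

Killing doesn't necessarily destroy autolysins, so some wall loss could remain bacterial in origin. Both groups receive the same preparation, however, and the stated measurement is label persistence inside each kind of macrophage, whichever enzymes release it. That comparison still holds.

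Could continued uptake blur time zero? Three washes should leave few free bacteria, those cannot multiply, and extracellular ones are excluded from scoring. Fragments released by macrophages will be greatly diluted, making recapture minor. Differentiated THP-1 cells divide little in 24 hours, and any effect of interferon on initial uptake is handled by expressing each group relative to its own starting signal.

I'm fairly confident the chase is fine as proposed. After a fixed uptake period, wash three times with warm medium and fix the zero-hour wells immediately. Give the others equal volumes of warm, probe-free RPMI with your usual serum, continuing interferon-gamma in the treated group, at 37 °C in 5% carbon dioxide. Leave each well undisturbed until its fixation time, then click-stain them together and subtract the no-probe background. No unlabeled dipeptide, D-alanine or gentamicin is needed.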